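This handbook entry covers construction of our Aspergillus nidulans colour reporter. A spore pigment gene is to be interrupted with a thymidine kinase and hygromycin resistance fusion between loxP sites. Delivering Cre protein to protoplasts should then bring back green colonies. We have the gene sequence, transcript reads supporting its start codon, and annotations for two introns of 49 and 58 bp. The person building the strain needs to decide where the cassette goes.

1. Join the homology arms about 7 bp before the start codon, removing no bases. The cassette separates promoter from coding sequence, and the loxP left after excision is often well tolerated there. Avoid both introns. Either could give a good off state, but residual loxP in a short intron can weaken colour even with every splice signal retained.
2. Use directly repeated loxP sites and write out the excised allele. Trim cloning leftovers and choose an orientation that creates no start codon, which could divert translation.
3. Purify a correctly targeted transformant and verify colour loss, since surviving wild-type nuclei could mimic restoration.
4. Treat protoplasts with Cre and select on fluorodeoxyuridine. Include a sample without Cre to measure background.
5. Genotype with two flanking primers and one cassette primer. True excisants give the wild-type length plus the leftover sequence.
6. Grow several excisants, the parent and the wild type from equal inocula, and choose the scoring day and threshold from colour onset and depth. This also tests the site, because support for it is limited and other labs report mixed outcomes.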